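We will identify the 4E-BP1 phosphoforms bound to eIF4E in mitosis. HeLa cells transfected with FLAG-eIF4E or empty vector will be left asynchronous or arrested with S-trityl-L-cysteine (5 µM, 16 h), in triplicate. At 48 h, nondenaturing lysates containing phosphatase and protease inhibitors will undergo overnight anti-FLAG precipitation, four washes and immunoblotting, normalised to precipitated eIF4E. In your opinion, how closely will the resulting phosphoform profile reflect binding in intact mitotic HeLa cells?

Extra eIF4E could draw weakly binding 4E-BP1 forms into complexes by mass action. However, overexpression does not change their affinities, and hyperphosphorylation weakens binding by orders of magnitude. Such complexes would largely dissociate during lysate dilution and four washes, leaving the forms that also bind native eIF4E tightly. The same construct is used in arrested and asynchronous cells, empty vector reveals bead background, and the inhibitors help preserve phosphorylation. Expression level may affect how much 4E-BP1 is recovered, but is unlikely to change which forms dominate. The profile should therefore be a good qualitative guide to the phosphoforms stably bound to eIF4E in arrested mitotic cells, without measuring their exact occupancy.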